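Why would something that works give no signal? Enzymes that activate amino acids are often screened by isotope exchange, which requires their reaction to run backwards. A functional enzyme can appear silent, probably because it hardly reverses. Trapping its forward product can reveal the activity.

Likewise, mild Newcastle disease vaccine vectors are counted by the damage they do to cultured cells. Some cell lines become infected while barely changing in appearance, so counts come out low. Both assays ask for more than the activity being measured.

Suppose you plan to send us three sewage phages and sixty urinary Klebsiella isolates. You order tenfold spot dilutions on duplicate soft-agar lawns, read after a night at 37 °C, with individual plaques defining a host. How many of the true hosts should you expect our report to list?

Your definition adds a requirement too, and positives that fail an added requirement are counted as negatives. Spreading fast enough through agar corresponds to reversing the reaction or visibly damaging the cells. Expect the list to be a minimum, with any shortfall repeated on both plates.

We treat an opaque zone without plaques as undetermined. Such isolates may yield nothing, but some can amplify phage, occasionally a thousandfold. For those pairs, request 24 hours in shaken broth, starting at 0.1 phage per cell, with a cell-free control. We compare starting and final titres on the propagation strain, and add isolates with a reproducible rise to your list.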